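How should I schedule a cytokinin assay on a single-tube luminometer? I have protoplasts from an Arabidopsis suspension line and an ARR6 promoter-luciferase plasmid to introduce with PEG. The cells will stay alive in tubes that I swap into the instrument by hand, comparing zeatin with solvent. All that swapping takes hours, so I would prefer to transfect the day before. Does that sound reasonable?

Next-day reading is customary, but background luciferase accumulates overnight and can bury most of the induction, whatever vessel you use. The cells' own genes still respond.

Transfect early instead. Six hours after washing, prepare at least four tubes per condition with 200 µM D-luciferin and read each every 5 minutes. An hour later, add trans-zeatin to 1 µM, or solvent, and continue. Compare the subsequent curve areas by ratio and difference. This timing has narrow support, so check neighboring rests in your line, favoring clean separation over high counts.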